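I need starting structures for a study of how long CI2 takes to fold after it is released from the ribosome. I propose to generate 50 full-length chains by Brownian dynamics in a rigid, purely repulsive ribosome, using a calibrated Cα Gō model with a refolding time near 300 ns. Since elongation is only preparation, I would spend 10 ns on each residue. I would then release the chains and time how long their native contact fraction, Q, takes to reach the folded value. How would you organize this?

Prepare the chains at 100 ns per residue. Your folding times will be measured from whatever conformations synthesis leaves behind, so the preparation is part of the measurement. At around 10 ns per residue, this model carries artificially many native contacts during growth. You would risk starting the clock on structures produced by your schedule, and careful simulation afterward would not correct the starting ensemble.

1. Keep the contact energy and dihedral barriers at the values that match the experimental folding free energy.
2. Grow 50 independent chains, giving every residue 100 ns. Each chain will take about 6.4 µs.
3. Save the coordinates and Q at release, and define that moment as time zero.
4. Continue each trajectory until Q reaches a folded threshold chosen in advance, and collect those times.

For CI2 with these dynamics and this ribosome, slowing growth another tenfold leaves Q during synthesis essentially unchanged, so you can use the interval directly. Build your distribution of folding times from the chains grown at 100 ns.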